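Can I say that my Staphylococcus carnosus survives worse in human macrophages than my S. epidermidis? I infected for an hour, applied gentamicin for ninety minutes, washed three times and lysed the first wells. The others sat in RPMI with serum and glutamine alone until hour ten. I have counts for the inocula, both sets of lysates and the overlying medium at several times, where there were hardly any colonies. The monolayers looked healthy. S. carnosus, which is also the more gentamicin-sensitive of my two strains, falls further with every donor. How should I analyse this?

Yes, the ordinary analysis applies, provided the difference holds up across donors.

A result that follows gentamicin sensitivity deserves suspicion when the drug has been left on during the survival period. Macrophages pinocytose aminoglycosides, and several hours at even a low concentration can depress intracellular counts, especially for the more susceptible organism. Your cells spent that period in RPMI, serum and glutamine alone, and your baseline was taken after the short kill and washes. The prolonged exposure that causes the problem never took place.

Work through the numbers as follows.

1. Convert every plate count to colony-forming units (CFU) per well. Multiply the colonies by the dilution factor and by the total sample volume divided by the volume plated.
2. Set the counts from the overlying medium beside the lysate counts. Your nearly empty plates should translate into a small fraction, showing that growth outside the cells contributed little.
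3. Average the replicate wells for each species, time and donor. The donor is your independent unit.
4. Calculate percentage uptake as 100 × baseline CFU / inoculum CFU, and report it separately.
5. Calculate survival as ten-hour CFU / baseline CFU. This allows for different numbers having entered the cells. A value below one means net loss, and a value above one means net growth.
6. Take the logarithm of each survival ratio and compare the species with a paired test, pairing by donor. Convert the mean difference and its confidence interval back to a fold difference.

Plot each donor's pair of values, and state the treatment time and the composition of the incubation medium in your methods. If the interval excludes a fold difference of one, report that your S. carnosus strain has lower net survival under these conditions. There is no reason to redesign the experiment.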